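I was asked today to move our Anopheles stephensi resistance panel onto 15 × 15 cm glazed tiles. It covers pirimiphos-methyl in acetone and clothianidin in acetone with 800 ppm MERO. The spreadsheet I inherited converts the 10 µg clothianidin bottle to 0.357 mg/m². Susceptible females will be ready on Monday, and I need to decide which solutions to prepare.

Area scaling should roughly serve for pirimiphos-methyl. Compounds needing MERO, though, can be around 10–200 times weaker on tiles, so that spreadsheet value could give me false resistance. Clothianidin also depends much more on MERO there, so I'll settle that first at 2000 ppm, provided my females tolerate it alone. Then I'll spread 1.125 ml per tile from eight fivefold dilutions starting at 10 mg/ml, covering 500 to about 0.006 mg/m². I expect half to die near 1 mg/m², but support for that is slim, so my own replicated curves will decide.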